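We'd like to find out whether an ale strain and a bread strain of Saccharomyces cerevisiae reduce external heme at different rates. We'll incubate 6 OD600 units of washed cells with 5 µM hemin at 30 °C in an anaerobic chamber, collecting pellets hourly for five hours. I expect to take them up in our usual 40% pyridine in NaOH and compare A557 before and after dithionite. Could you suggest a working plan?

Extract both strains with 10% pyridine in 0.2 M NaOH. With some yeast cells, a 40% extraction yields a ferrous signal that rises over time and overstates reduction. Whether Saccharomyces behaves this way is unknown, so take the precaution and check your strains.

Use same-day, deoxygenated reagents without ferricyanide. Give each pellet 600 µL for 1–2 minutes, spin hard, and add 500 µL of supernatant to 125 µL of PBS and 375 µL of 40% reagent. Seal the cuvette in the chamber.

For the check, repeatedly scan 10%, 20% and 40% extracts of matched pellets beside cell-free hemin at the same final pyridine concentrations. If only extracts rise, choose the lowest stable concentration that recovers enough heme. If even 10% rises, try shorter contact first. Rising controls call for trying fresh reagents and less pyridine, while falling signals call for excluding oxygen. If everything is steady, keep 10%.

Then calculate 100 × A557 before dithionite / A557 after from blank- and baseline-corrected spectra, and compare the strains' slopes over the five hours.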